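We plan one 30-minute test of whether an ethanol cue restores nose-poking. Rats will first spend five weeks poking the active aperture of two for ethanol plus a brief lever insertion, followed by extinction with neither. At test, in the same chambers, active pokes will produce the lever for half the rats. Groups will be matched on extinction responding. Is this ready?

Unequal baselines are the familiar objection, and your matching handles them. A lone test also raises the question of whether animals have had time to master the task, since unfamiliar choices can conceal an outcome's value. When poking is new, ethanol cues may reinforce it only in some later sessions, and only in lever-engaging rats, even after brief habituation. Results vary across laboratories, so check with about four daily tests if you ever use that design.

Both proposed explanations, exploration and gradual learning, are unproven, but the delay concerns acquiring a new response. Your rats will have had five weeks with these apertures and this response-cue relationship. This is ordinary cue-induced reinstatement, so run the single test as written, and compare active and inactive pokes between the cue and no-cue groups.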